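**When output survives an omission**

A mycologist would naturally assume that deleting the sensor for fludioxonil silences the fungus's stress response to that fungicide. At modest doses it does. At about a hundred times the growth-inhibiting dose, the mutant can respond anyway, through an unexplained bypass.

Likewise, non-replicating HIV particles opened with a little pore-forming peptide can make DNA without IP6, which normally stabilises their capsid. Residual membrane may be providing the support. The chemistry differs, but both results make a real requirement look slight, because the output has another source.

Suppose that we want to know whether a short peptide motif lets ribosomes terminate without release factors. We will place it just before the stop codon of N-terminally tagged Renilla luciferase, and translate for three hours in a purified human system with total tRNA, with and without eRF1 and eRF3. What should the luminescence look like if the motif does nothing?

The omitted factors take the place of the sensor or IP6, and light that of the stress response or DNA. The other source is probably a mismatched tRNA that carries the ribosome through the stop. Its output would be credited to the motif, suggesting a new termination mechanism where none exists.

Even with an inert motif, both reactions may be almost equally bright. After hours without eRF1 and eRF3, ordinary luciferase can retain nearly all its activity, and dependence appears as longer products. Results from different groups conflict, so include a motif-free reporter in the same mixture. Blot both reporters from a neutral-pH gel, with and without RNase A, since a stalled, tRNA-bound chain also runs at normal size once digested. Only if omission lengthens the control, while the motif keeps its product at normal size, is there evidence for independence.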